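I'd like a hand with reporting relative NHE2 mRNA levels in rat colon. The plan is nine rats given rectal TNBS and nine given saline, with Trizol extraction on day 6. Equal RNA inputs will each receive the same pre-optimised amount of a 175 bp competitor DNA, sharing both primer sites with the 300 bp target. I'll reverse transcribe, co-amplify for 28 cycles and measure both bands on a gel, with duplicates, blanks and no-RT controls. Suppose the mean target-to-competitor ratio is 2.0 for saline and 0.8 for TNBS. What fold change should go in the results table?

Report a fold change of 0.40 for TNBS relative to saline, which is a 60% reduction, or 2.5-fold lower NHE2 mRNA per unit of total RNA.

Every reaction receives the same amount of competitor, so the target-to-competitor ratio tracks the amount of target cDNA. The competitor drops out when you compare the groups, leaving 0.8 divided by 2.0. Because the two templates share primer sites and a tube, they experience much the same amplification conditions, and both of your ratios are close enough to 1 for the bands to be measured well.

The difference in product length might look as though it needs a correction, since a 300 bp molecule binds about 1.7 times as much stain as a 175 bp one, and the shorter product may amplify a little more efficiently. Those factors apply to both groups and cancel in the fold change. Similarly, a DNA competitor does not track the efficiency of reverse transcription, but with equal RNA inputs processed identically, that mainly limits your ability to calculate absolute copy numbers, which you are not reporting.

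For the table, average the duplicates for each rat and divide each rat's ratio by the saline mean of 2.0. Enter saline as 1.00 and TNBS as 0.40, each with its standard deviation or confidence interval and n = 9, and run the statistical comparison on the values from individual animals.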